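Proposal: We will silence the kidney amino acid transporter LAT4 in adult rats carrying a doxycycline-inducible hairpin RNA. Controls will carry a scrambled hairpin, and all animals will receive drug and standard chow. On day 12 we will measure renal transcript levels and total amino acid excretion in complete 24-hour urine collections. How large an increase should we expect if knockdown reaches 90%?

Review: Differences in urine concentration would ordinarily concern me, but complete daily collections take care of them.

My reservation is that an inhibited system stands in for an empty one. Whatever escapes inhibition can sustain much of the normal response. Fibroblasts whose damage regulator p53 is held down by large T protein, for instance, still turn on its targets under severe, prolonged DNA damage, probably because enough p53 remains usable.

Here the hairpin spares every transporter already built. After gene deletion in mice, cortical LAT4 protein lags weeks behind its mRNA, dropping about 30% at two weeks and 90% at five with a booster. Rats may differ, but I suspect day 12 will show a small increase or none, understating LAT4's role.

Please maintain silencing for about five weeks, settling the date with pilot blots at two, four and five. Prepare cortical membranes apart from medulla, since whole kidney can obscure slower cortical loss, and aim for 90% protein depletion. Feed isocaloric 18% or 40% casein for the final week, because the defect may stay modest until reabsorption is under load.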